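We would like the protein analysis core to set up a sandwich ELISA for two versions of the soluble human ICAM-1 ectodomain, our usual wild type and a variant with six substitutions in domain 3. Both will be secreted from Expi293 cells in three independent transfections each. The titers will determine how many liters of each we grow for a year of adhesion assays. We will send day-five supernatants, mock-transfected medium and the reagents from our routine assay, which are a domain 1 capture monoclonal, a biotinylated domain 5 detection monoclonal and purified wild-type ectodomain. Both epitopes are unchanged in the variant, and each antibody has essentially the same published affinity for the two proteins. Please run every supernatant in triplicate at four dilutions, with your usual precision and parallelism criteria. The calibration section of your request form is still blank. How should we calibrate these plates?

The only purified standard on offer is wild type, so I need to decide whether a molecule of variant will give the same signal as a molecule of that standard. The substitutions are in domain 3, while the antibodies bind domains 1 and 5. That makes a lost binding site unlikely, but do the matching affinities describe what happens in our wells? They concern each antibody alone, whereas our detector must bind a molecule already held by its other end. Six changes in between could alter its shape or flexibility, and so how well domain 5 is presented after capture. If that reduced the signal by a constant factor, triplicates would agree and dilutions would stay parallel. We would report poor secretion, and you would grow liters you didn't need.

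I can't say that this will happen, but nothing you have supplied excludes it, so we should calibrate each version against itself. Please purify a little variant from Expi293 medium by the process you use for wild type. We'll check both stocks for purity on a gel and assign concentrations by absorbance at 280 nm, using each sequence's extinction coefficient. Every plate will carry both curves in matched mock medium, with each supernatant read against its own protein. If the curves coincide, wild type alone will do for later batches.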